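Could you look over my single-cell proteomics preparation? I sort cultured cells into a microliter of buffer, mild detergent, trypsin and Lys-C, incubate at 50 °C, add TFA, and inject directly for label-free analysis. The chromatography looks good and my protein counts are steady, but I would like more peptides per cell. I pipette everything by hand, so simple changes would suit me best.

Your mix contains no reductant, so most cysteine peptides probably remain tied up and unidentified. Put fresh dithiothreitol into it, starting at 1 mM. You can skip alkylation, because promptly bringing the digest to pH 2 with your TFA keeps the thiols free. Hold the plate cold, and switch off fixed carbamidomethylation, or the software will miss what you recover. You might gain up to about a fifth more precursors. Not every lab sees an improvement, so run similar-sized cells with and without the reductant and count identifications with match-between-runs off.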